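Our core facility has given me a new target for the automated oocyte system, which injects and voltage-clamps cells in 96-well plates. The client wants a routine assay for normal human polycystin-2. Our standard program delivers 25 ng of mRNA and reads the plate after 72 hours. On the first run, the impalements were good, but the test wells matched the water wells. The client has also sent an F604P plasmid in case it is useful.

The setting I most need to change is the delay before reading. A robot records from the same oocyte membrane as a manual rig, and wild-type polycystin-2 can take a week to produce measurable current there. More mRNA alone is unlikely to rescue the run, since even 90 ng looks blank on days 3–5.

I will program 50 nL at 1.8 µg/µL, giving 90 ng, and schedule the read for day 7. Extra plates will cover losses. I will perfuse buffered 100 mM NaCl and omit calcium, which reduces the current.

Automated quality checks could mistake leak for expression, so each plate gets water wells, wells with the dominant-negative D643K alone, and wells with wild type plus D643K at 1:1. The mixture should lose the extra current, while D643K alone should match water.

The schedule comes from a single laboratory that shook its oocytes continuously. I will therefore check survival and signal in our plates across 30–120 ng.

F604P stays in the freezer. Polycystin-1 can shift its current opposite to wild type's, making it an unreliable proxy.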